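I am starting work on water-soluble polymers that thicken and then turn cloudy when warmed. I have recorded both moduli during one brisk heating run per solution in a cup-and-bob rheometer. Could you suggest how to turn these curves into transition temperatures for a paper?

First find out how heating speed moves your transition. Run fresh portions at several rates from 0.2 to 2 °C/min, and report the G′ upturn only from the slow range where it stays constant. Do not assume that brisk heating reads high. It can read low, possibly because the sensor warms later than the solution. Laboratories see differing behavior, so verify your offset with an immersed thermocouple. Describe the upturn as a pre-gel onset, since it can precede both gelation and clouding, which each need their own measurement.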